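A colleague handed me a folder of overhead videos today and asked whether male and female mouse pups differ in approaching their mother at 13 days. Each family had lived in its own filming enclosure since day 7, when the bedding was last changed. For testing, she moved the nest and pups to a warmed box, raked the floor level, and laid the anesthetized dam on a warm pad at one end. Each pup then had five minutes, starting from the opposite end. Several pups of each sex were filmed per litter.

A quick average of arrival times would leave out pups that never arrived and count littermates as independent, making the approach look faster and the comparison possibly more certain than it is. I'll need the standard analysis for censored, grouped data.

First, can I read these as approach times at all? When pups this young are put on entirely clean bedding, most may freeze despite having their mother there. Latencies then crowd the cutoff, and fear can be mistaken for weak attachment. In that situation I'd want new trials with about 30 cc of soiled home bedding per 100 cc of clean corncob. But these families had lived on the test floor for six days. It already smelled of home throughout, so I have nothing to add or repeat.

I'll go ahead as follows.

1. I'll have the files coded so that I don't know each pup's sex, and confirm that the dam's position and the starting point are consistent.
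2. I'll draw one zone along her belly and another along her back, using the same dimensions in every video.
3. For each pup, I'll record whether it entered either zone, when it first did so, its total time in both, and its mean distance to the nearer one.
4. I'll score immobility separately, so that I can distinguish sitting still from walking elsewhere.
5. I'll keep pups that never entered as censored at 300 seconds, since they might have arrived later.
6. I'll compare latencies using a survival model with sex as the predictor and a random effect for litter, and account for litter in the other measures too.

My colleague will get the estimated sex differences with confidence intervals, the proportion of each sex that arrived, and the numbers of pups and litters. The recordings can be used as they are.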